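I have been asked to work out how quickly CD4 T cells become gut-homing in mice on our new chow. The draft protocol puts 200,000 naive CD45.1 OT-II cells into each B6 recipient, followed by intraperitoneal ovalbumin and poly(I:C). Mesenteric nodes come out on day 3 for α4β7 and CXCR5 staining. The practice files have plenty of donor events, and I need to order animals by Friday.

The input number needs attention first. My instinct says that crowded precursors compete for dendritic cells, divide less and express less α4β7, making my estimate conservative. In this system that is backwards. Giving 50,000 or 200,000 cells raises the day 3 α4β7+ fraction above what 5,000 would give, and the gap closes by day 5. I could end up crediting the chow for something my transfer did.

I will order enough mice for all three doses, immunize them identically and collect nodes on both days. Checking day 5 alone would falsely reassure me, and early blood from the lowest dose will hold too few cells.

For each marker and day, I will calculate the high-dose percentage minus the low-dose percentage, with a confidence interval. I expect a positive α4β7 difference that shrinks toward zero, and no detectable shift in CXCR5. Then I will adopt the smallest dose that gives enough events.

The mechanism is unknown and the evidence covers one receptor and regimen, so I must measure the size of the bias in our own mice.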